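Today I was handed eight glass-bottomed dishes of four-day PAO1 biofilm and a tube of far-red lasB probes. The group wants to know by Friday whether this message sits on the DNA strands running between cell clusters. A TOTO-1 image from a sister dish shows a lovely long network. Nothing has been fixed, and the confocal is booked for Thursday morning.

My instinct is to preserve those strands perfectly, but their DNA would keep my probes off any RNA bound to it. I could get a blank with lasB right there. I need to open them slightly first. Two dishes each will get 0, 0.02, 0.05 or 0.1 mg/mL RNase-free DNase I, for half an hour at 37°C, then a rinse and hybridisation. One of the top two doses will probably work, while much more risks dissolving everything. I'll keep the gentlest that lights up continuous strands, judging damage against the untreated pair.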